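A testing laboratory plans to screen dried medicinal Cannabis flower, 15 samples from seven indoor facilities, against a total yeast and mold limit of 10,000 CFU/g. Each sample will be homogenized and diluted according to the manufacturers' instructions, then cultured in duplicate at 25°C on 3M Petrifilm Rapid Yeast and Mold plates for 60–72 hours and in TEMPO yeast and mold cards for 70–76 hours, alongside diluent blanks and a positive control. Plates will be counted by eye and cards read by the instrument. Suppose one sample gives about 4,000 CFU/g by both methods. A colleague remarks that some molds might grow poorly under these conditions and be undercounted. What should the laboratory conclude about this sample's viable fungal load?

Petrifilm counts visible colonies, while TEMPO estimates a most probable number from growth in small wells. Both detect only fungi that grow in a moist medium at 25°C within about three days, and both register a clump of spores as one unit.

That makes the colleague's concern relevant to dried flower. Drying leaves stressed spores that can be slow to recover, and it favours dry-adapted molds, such as Wallemia and some Aspergillus species, that grow slowly or poorly on ordinary media. Because the methods share these blind spots, their agreement cannot exclude an undercount. Recovery below 40% would put the viable load above 10,000 per gram, which is plausible if such molds dominate.

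The laboratory should report about 4,000 CFU/g, which passes the limit by these methods, but treat it as a lower estimate of the total viable load. Finding the size of any shortfall would take longer incubation, about seven days, on a medium such as DG18. Excluding hazardous Aspergillus species requires a separate targeted test.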